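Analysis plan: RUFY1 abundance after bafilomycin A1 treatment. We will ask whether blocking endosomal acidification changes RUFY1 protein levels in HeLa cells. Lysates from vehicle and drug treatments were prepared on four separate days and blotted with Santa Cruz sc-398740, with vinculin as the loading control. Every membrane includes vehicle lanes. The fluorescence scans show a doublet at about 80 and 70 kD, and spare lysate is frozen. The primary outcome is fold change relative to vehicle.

The natural first move is to add both members of the doublet and call the sum total RUFY1, since their sizes fit the known isoforms. We will instead quantify only the 80 kD band. The 70 kD band that sc-398740 produces in HeLa does not respond to RUFY1 knockdown and is considered non-specific. A constant band as bright as the control's real one would make a twofold increase appear as 1.5-fold.

1. We will confirm the assignment for our antibody lot by running control lysate beside an efficient knockdown directed at all RUFY1 isoforms. A band that stays unchanged is ineligible, however sharp or reproducible it is.
2. We will use scans within the linear range. Wherever the doublet has merged, we will rerun spare lysate for longer.
3. We will draw the measurement box around the upper band and place a background box nearby. Neither may touch the lower band.
4. With bands bright against a dark field, we will calculate S = area × (band mean − background mean) for RUFY1 and vinculin.
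5. We will divide S₈₀ by S_vinculin in each lane, then divide by the mean vehicle ratio from that membrane.
6. We will apply identical boxes to the knockdown lane, where the value should drop steeply. Substantial residual signal will prompt a check for poor depletion or non-specific signal within the box.
7. We will name the outcome "long-isoform RUFY1 (Rabip4′)" in all figures and text. Although this form predominates in HeLa, a total would require an antibody validated for both isoforms.

The exclusion rests on one study in one cell line, which is why we include our own check. The cross-reacting protein is unidentified, and some short isoform may run beneath it. We will therefore draw no conclusion about the drug's effect on the short form.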